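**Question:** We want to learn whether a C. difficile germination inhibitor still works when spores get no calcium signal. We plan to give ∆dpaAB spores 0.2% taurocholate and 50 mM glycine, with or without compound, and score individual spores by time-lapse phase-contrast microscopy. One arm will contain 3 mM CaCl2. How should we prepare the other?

**Best answer:** Settling would worry most people, but you are scoring single spores rather than turbidity. Think instead about how you switch one function off, because functions that share a component tend to fail together. The S94A mutation, used to detach the gene regulator YAP from its partner TEAD, also weakens its association with SRF, so TEAD can be credited with SRF's work.

Calcium is your shared component. Besides signalling, it appears necessary at low-micromolar levels, probably as a cofactor. Chelate it and even compound-free spores will stall, making the signal look essential and leaving nothing to inhibit.

Use ordinary buffer with no added calcium, chelator or resin treatment, and confirm that compound-free spores germinate. Examine depletion separately, without compound, using 0–50 µM EGTA. At the lowest dose that largely blocks germination, compare no addition, EGTA, equimolar CaCl2, and both. Look for at least partial rescue by calcium that does not stimulate alone.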